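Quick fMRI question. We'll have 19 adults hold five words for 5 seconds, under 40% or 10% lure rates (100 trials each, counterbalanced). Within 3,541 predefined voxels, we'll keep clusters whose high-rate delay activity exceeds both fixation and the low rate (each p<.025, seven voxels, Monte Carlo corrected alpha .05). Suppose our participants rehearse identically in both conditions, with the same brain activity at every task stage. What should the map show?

My first thought is that the map should be empty. Rehearsal may well lift delay activity above fixation, but a cluster must also show more activity at the high lure rate than at the low one, and you've stipulated that there is no such difference.

Could searching 3,541 voxels in one direction produce clusters anyway? At p<.025, roughly 90 voxels would pass the high-versus-low test by chance, and smoothness will make some of them neighbours. But that is what the Monte Carlo correction accounts for. It sets the cluster size so that noise yields any surviving cluster in only about 5% of experiments. The direction is already built into the threshold. Requiring activity above fixation as well can only remove voxels from that difference map, so it cannot add clusters.

The exact error rate depends on the simulation matching your mask and the noise smoothness, and with a lenient voxel threshold it can run above the nominal figure. That would make a stray cluster more likely, without making it the expected result. Identical activity at every stage also leaves no encoding or probe difference to leak into the delay estimate, and counterbalancing takes care of order.

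So the first reading holds. You should most likely see no surviving clusters, even though each condition compared with fixation may show a clear rehearsal network. Any cluster that did survive in this scenario would be a chance false positive.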